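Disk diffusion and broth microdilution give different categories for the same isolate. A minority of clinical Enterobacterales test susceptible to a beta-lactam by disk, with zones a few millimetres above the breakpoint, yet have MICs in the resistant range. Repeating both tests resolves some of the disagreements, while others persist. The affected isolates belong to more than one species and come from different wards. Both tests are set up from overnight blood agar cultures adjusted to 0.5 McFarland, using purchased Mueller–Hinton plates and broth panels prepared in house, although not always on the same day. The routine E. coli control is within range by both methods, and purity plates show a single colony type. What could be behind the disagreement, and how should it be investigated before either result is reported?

I would suspect the in-house panels first, because a one-way disagreement across species and wards fits loss of drug potency. Carbapenems and clavulanate are particularly unstable. The routine E. coli can miss this if its MIC lies below the panel's range, and ATCC 25922 does not check the inhibitor. Review discrepancies by panel batch and age, prepare fresh stocks corrected for potency, and store panels at minus 70 °C or below without refreezing. Add a control with an on-scale MIC, such as P. aeruginosa ATCC 27853 for carbapenems, or E. coli ATCC 35218 or K. pneumoniae ATCC 700603 as appropriate for inhibitor combinations.

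Next comes inoculum, since a modest excess can raise the MIC of a beta-lactamase producer while leaving the control unchanged. Dilute 10 µL from the freshly inoculated growth well into 10 mL of saline and plate 100 µL. About 50 colonies indicates the intended 5 × 10^5 CFU/mL.

Ordinary variation near the breakpoint probably explains the cases that resolve. Persistent ones may reflect heteroresistance, in which a resistant minority overgrows in broth but barely shows on agar. Purity plates will not reveal this, so look for skipped wells and colonies within zones. If the drug is meropenem and an OXA-48-like enzyme is possible, these colonies can appear late, so measure zones at the usual time, then reincubate to 40 hours alongside the susceptible control, whose zone should stay clear.

To separate these, test about ten discrepant isolates and a few concordant ones by both methods from a single suspension, using old and fresh or commercial panels, with colony counts. Check that disk content, inhibitor concentration and breakpoints all follow the same current standard. Correction with fresh panels implicates the drug, while correction on both panels points to inoculum or daily variation. If disagreement remains, test for ESBL, AmpC and carbapenemases, and plate dilutions on doubling drug concentrations to look for a subpopulation, which disks alone cannot confirm or exclude. Use the earliest stock, since unstable resistance fades with passage.

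Meanwhile, withhold a susceptible report for that agent, tell the clinician and offer a reliably active alternative. If a verified MIC remains resistant, report resistant and refer unexplained isolates.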